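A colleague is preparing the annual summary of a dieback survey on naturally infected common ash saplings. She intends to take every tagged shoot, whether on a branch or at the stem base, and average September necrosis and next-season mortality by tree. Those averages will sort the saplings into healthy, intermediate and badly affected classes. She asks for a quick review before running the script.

The classification needs changing, because it assumes that every shoot reflects the condition of its tree. Among naturally infected common ash saplings, the most vigorous shoots carry less necrosis than ordinary ones and are lost much less often by the following season. They are generally collar sprouts on heavily damaged trees. Although the comparison behind this is small and lacks matching, it is reason enough to avoid a rule that could label a ruined sapling healthy on the strength of its regrowth.

A sensible-looking survey mean would not reveal the error. Rare sprouts hardly alter that mean, yet one can dominate the score of its own tree.

She should assign the three classes from this year's crown dieback scores. The script should then split the shoots by September leaf count, with more than 20 leaves as the working definition of vigorous, and summarise only the ordinary shoots within each class. Beneath that table, she should state the exclusion and give the vigorous shoots' fraction of the records, necrosis and mortality.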